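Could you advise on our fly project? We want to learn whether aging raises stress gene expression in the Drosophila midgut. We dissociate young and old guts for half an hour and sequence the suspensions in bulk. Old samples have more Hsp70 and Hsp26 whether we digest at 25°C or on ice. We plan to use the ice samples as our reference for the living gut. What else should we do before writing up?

Use immediately homogenized guts as your reference instead, allowing for their different cell mixture. Ice only dampens transcription, so old cells might simply react more strongly to either digestion. Cold induction has had little study across species, and you should measure it in flies.

For both ages and temperatures, prepare replicate 30-minute digests with and without 10 mM 4-thiouridine, kept dark. The unlabeled set supplies background and checks that labeling leaves expression alone. If delivery is practical, label intact flies equally long and homogenize their guts to reveal ordinary turnover. Remember that injection can stress them.

Incubate extracted RNA in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes. Add DTT, then make libraries and sequence. Exclude sites with fewer than ten reads or over 25% mismatches, and require base quality of at least 20. Divide each gene's T-to-C conversions by its sequenced reference T bases, flagging rates five or more standard deviations above the mean across genes.

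If your chaperones are heavily labeled only in digests, preparation is contributing. Claim an aging effect if it also holds in the direct homogenates.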